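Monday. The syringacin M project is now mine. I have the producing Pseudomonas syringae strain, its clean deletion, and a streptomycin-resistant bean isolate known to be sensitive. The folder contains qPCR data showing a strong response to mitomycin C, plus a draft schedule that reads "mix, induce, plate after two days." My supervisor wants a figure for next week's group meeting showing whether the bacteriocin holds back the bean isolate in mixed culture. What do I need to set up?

The qPCR tells me the gene is transcribed, but how would the protein get out? No dedicated lysis gene is known. I could induce strongly, leave the bacteriocin shut inside the producers and wrongly call it useless. Switching to UV would not solve that.

Drying induces only mildly, but it frees the protein, probably from dying cells. I therefore need an established mixture, a dry spell with both strains present, and time for survivors to grow back.

Tomorrow afternoon I will wash overnight cultures, set them to OD600 0.01, and combine the bean isolate 1:1 with either producer or deletion. Each 6 mm paper disc gets 5 µL and sits on King's B topped with 0.5% agar containing 1 mM CaCl₂ to help activity.

On Wednesday, after 16 hours at 28°C, comes the essential part. I will lift the discs into an empty, lidless dish and seal that in a tub with saturated MgCl₂, at about 33% humidity, for 4 hours at room temperature. Some discs of each mixture will stay undried. I will sacrifice spares immediately before and after drying, expecting around one producer in a hundred to survive. If survival is far from that, I will change the duration.

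The remaining discs then go onto fresh calcium overlays at 28°C. I must not rinse them, since that could remove the freed protein.

On Thursday, 48 hours after spotting, I will plate selectively for both strains. My figure will show log10(bean isolate CFU with deletion / bean isolate CFU with producer), which should be around zero for undried discs and positive for dried, regrown ones. Simply plotting dried against undried would confuse desiccation deaths with bacteriocin killing. I also need producer and deletion to recover equally.

This is established for only one strain pair. If mine shows nothing, I will blot cell-free washes from dried and undried discs for tagged bacteriocin, since more qPCR cannot demonstrate release.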